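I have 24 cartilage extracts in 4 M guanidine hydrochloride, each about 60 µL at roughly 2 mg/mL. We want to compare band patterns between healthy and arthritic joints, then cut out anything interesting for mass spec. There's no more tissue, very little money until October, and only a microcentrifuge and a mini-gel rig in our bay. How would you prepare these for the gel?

I'd load them directly, which avoids losing pellets. Guanidine precipitates SDS in the wells, but enough protein can still enter the gel. Recovery is uncertain, so first try one healthy and one arthritic extract, both directly and ethanol precipitated. Freeze the rest.

Mix 9 µL of extract with 3 µL of water, giving 3 M guanidine throughout so lanes run alike. Add 3 µL of 5× reducing Laemmli buffer, boil and promptly load it all (18 µg) on a 10% Laemmli gel, with both groups on every gel. Run at 80 V until precipitate forms and the dye enters the stacker. Switch off, flush the wells and replace the running buffer to clear precipitate and salt, then finish normally.

Use ethanol if it gives better lanes. Add 180 µL of cold absolute ethanol to 20 µL of extract and leave overnight at −20 °C. Spin at top speed for 20 minutes, hinges outward to locate pellets. Wash twice with 500 µL of cold 90% ethanol, respinning each time (wash again if SDS later precipitates), and air dry for five minutes. Dissolve in 30 µL of 1× reducing sample buffer, heat at 70 °C for 10 minutes, spin and load 15 µL. If recovery is poor, try methanol/chloroform.

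Viscous samples or smearing at the top usually mean aggrecan. Load less first, and if it persists, borrow chondroitinase ABC and digest a washed pellet in Tris-acetate at pH 8.

Stain with colloidal Coomassie, using gloves and clean trays to limit keratin. Cut interesting bands along with the matching position from the other group. The slices will keep frozen until you can pay for mass spec in October.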